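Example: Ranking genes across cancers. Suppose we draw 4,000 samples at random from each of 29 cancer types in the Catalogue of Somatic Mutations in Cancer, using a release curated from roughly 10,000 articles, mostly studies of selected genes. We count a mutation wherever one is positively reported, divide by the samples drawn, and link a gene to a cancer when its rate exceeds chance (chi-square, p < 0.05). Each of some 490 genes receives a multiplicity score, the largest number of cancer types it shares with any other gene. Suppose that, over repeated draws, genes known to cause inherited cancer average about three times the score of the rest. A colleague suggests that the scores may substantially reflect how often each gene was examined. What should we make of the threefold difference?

Let's start with what puts a count on the board. A tumour must carry a mutation, someone must examine that gene in that tumour, and the finding must be reported. We divide by all 4,000 samples drawn, so an untested sample looks exactly like a normal one. Our rate is therefore roughly the fraction tested multiplied by the mutation frequency among those tested.

How much could that matter? Take two genes, each mutated in 5% of every cancer. If one is examined in 2,000 of our samples and the other in 40, we expect 100 mutations against two. The first can readily clear our chance threshold, while the second probably won't. In a release built mostly from studies of selected genes, differences in coverage that large are quite plausible.

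They also run in the troublesome direction, because a known inherited cancer gene is just what investigators choose to sequence in one tumour type after another. Our score rewards appearing alongside another gene in many cancers, and well-known genes get tested across the same cancers. If inherited cancer genes had no greater biological breadth at all, but were adequately examined in nine types against three for the rest, we could see the whole threefold gap. Testing cannot create mutations, so many links will be real, but the missing links tell us little. Repeated draws don't help, since each inherits the same testing history.

So our colleague is right, and we cannot read the threefold difference as evidence that these genes mutate across more cancers. Testing effort probably contributes substantially, although these scores cannot tell us its share. We should recalculate using samples actually tested for each gene, including negatives, and compare genes over the same cancers at matched sample sizes. Better still, we can repeat the analysis on exome or genome data and see how much of the gap survives.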